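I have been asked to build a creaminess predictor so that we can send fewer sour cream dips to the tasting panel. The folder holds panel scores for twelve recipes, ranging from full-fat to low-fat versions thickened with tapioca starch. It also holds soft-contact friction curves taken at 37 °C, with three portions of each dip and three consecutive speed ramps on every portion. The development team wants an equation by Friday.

Before fitting anything, I need to decide what counts as a replicate. Collapsing nine curves into one would be convenient, but a portion on its third ramp has been sheared and warmed for longer than on its first. Nor should I automatically delete ramp 1 as settling. The starchy dips may lose proportionally more friction, leaving later curves that barely distinguish them from full-fat dip. I could erase the very contrast my predictor needs.

For each recipe, speed v and ramp k, I will calculate mean μ_k(v) = Σ_j μ_jk(v)/3, where j counts fresh portions, along with the standard deviation. That leaves three curves per dip, running from nearly intact to well worked.

Then I will correlate creaminess with friction at every speed, one ramp number at a time. Later ramps stay in because they may be informative, and nobody has established which best represents the mouth. Searching so many correlations with twelve recipes invites a lucky fit, so Friday's equation will be provisional until it predicts scores for new dips.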